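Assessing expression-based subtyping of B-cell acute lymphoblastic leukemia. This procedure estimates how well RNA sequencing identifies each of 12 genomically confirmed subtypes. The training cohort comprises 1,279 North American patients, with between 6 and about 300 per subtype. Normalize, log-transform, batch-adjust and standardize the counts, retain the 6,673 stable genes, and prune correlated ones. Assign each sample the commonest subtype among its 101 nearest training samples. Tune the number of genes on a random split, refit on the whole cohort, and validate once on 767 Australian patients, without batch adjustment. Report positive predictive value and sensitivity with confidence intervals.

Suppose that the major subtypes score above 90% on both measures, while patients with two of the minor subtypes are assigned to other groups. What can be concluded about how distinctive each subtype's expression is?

The major subtypes have distinctive expression that carries over between cohorts. Nothing can yet be concluded about the two minor subtypes, because this classifier can miss a rare subtype however distinctive it is.

The reason is the vote among 101 neighbours. A subtype with six training patients can receive at most six votes. The remaining 95 are shared among 11 other subtypes, so at least one rival must receive nine or more. The smallest subtype can therefore never be predicted, even if its samples form a tight, completely separate cluster. Its sensitivity will be zero and its positive predictive value undefined. Subtypes with 20 or 30 training patients can win in principle, but are easily outvoted when the other neighbours come mainly from one large group. Tuning the number of genes does not remove this limit.

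The major subtypes have enough members to carry the vote, and scoring above 90% in an independent cohort without batch adjustment is good evidence of robust signatures.

To assess the minor subtypes, check their training counts and whether their members are one another's closest neighbours. Then use a much smaller neighbourhood, such as three to five, or a nearest-centroid or class-weighted classifier, chosen by stratified cross-validation within the training cohort. Expect wide confidence intervals, and label any second evaluation on the Australian patients as a reanalysis. Only persistent misassignment under such a method would suggest overlapping expression.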